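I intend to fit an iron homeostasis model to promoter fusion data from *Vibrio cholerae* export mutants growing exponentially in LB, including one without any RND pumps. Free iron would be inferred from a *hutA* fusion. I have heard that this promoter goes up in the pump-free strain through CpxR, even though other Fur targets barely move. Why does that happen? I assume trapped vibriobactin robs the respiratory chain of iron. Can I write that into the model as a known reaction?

Most people would first calibrate *hutA* against a chelator and invert the curve to obtain free iron. That inversion assumes Fur is the only input that changes.

In your pump-free strain, the assumption fails. The *hutA* rise disappears on deleting *cpxR*, which leaves the wild-type baseline unchanged, and the constant Cpx activation requires vibriobactin synthesis. Your respiratory mechanism is plausible, but that requirement does not prove it. Chelation can activate Cpx too, so a slight shortage caused by sequestered iron would also fit.

Derive the measurements from what the signal contains.

1. Write expression as H = f(F, C), where F is Fur repression and C is Cpx activity. One observed H cannot fix two unknowns.
2. Constrain F separately with *irgA*, *tonB1* and *vibF*, and follow C with *cpxP*, in each mutant and its parent. Loss of Fur repression predicts a shared rise across the Fur targets.
3. A flat reporter is informative only if it can move. Confirm each Fur reporter's response with about 130 µM dipyridyl for one hour.
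4. Remove C genetically. For each elevated target, calculate A = log2(mutant/parent) and B = log2(mutant Δ*cpxR*/parent Δ*cpxR*). If A is positive and B is near zero, with the double mutant back at baseline, the rise depends on Cpx.
5. Consider what added iron does to the equation. It favours Fur repression, and at 500 µM it also turns off Cpx in this mutant. Both routes predict a lower H, so rescue cannot separate them.

Repeat these comparisons for the other export mutants, which may behave differently. Where several Fur targets rise together, explore iron limitation in the fit. For the pump-free strain, estimate Fur activity from the other three targets, give *hutA* an empirical Cpx term, and leave the respiratory reaction out of the fixed model.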